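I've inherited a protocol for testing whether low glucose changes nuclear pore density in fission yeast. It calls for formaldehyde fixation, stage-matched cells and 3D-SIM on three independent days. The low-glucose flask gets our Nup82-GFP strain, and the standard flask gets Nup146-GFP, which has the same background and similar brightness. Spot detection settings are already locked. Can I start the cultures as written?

Reading down the flask list, I see that the treatment and the means of seeing the object change together. If the number of complexes detected depends on which constituent is lit up, groups can differ before any treatment is applied. Here, a low reading from Nup82-GFP would look like pore loss under glucose limitation, while a high one could cancel a real loss. Three days of agreement would only make me more confident in the error.

That dependence is real in this yeast: 3D-SIM counts vary reproducibly from one tagged nucleoporin to another. These two sit together on the cytoplasmic side and are about equally bright, but neither fact makes their counts interchangeable. With no known cause, I can't predict whether this pair agrees.

So I'll amend the protocol first. Each day I'll split one Nup146-GFP culture between the two media, image both, and divide each density by that day's standard-medium mean. If I want confirmation with Nup82-GFP, I'll measure its own replicated baseline beside Nup146-GFP, repeat the split, and compare the resulting ratios.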